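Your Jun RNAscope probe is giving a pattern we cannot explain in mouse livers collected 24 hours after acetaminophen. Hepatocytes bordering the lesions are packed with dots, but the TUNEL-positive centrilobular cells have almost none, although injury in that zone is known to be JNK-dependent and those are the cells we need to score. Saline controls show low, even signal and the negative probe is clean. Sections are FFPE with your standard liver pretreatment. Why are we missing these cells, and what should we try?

Most likely those cells have lost their RNA. By 24 hours, TUNEL-positive centrilobular hepatocytes are largely necrotic, and their JNK activation peaked hours earlier. The bright border shows that the probe works.

1. Run Ppib and Polr2a positive controls with H&E on adjacent sections. Loss confined to necrotic areas supports RNA degradation, so record these as unscorable rather than Jun-negative.
2. If controls are weak in intact-looking centrilobular cells, try reducing protease time by a third, since injured tissue overdigests easily. This cannot restore degraded RNA.
3. To score that zone, collect at about 2 and 6 hours, identifying it with Cyp2e1.
4. Confirm activation by phospho-JNK or phospho-c-Jun staining at those times, since Jun mRNA is an indirect readout.

If you only have 24-hour blocks, score viable hepatocytes by distance from the lesion edge.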